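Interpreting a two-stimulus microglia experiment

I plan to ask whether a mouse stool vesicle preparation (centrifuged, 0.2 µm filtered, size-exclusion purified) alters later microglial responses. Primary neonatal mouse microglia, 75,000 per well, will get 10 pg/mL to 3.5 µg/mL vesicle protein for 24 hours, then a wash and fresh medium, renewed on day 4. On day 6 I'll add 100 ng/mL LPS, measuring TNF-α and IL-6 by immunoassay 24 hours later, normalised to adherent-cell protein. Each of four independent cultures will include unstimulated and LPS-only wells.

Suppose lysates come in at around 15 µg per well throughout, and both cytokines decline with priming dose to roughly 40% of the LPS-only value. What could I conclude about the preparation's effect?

Your immunoassay measures cytokine accumulated in the medium, which depends on both cell number and output per cell, so I would first ask whether the preparation kills microglia. If cell loss alone explained the result, you would need to lose about 60% of the cells. Lysate protein would fall from 15 towards 6 µg, and normalised cytokines would stay roughly flat. You would be seeing the opposite, and 15 µg is plausible for this many cells, provided medium protein is rinsed away before lysis.

The other question is what in the preparation acts. Stool vesicles carry LPS and lipoproteins through filtration and size exclusion, and ordinary endotoxin tolerance could explain the whole decline. That would still be a real effect of the preparation, which is what you asked about. It would only limit a claim about intact vesicles or special cargo.

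You could conclude that a 24-hour exposure dose-dependently reduces TNF-α and IL-6 responses to LPS five days after washout, by up to about 60% per unit of cell protein, without appreciable net cell loss. I would call this a tolerance-like state, leaving the active component and mechanism open.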